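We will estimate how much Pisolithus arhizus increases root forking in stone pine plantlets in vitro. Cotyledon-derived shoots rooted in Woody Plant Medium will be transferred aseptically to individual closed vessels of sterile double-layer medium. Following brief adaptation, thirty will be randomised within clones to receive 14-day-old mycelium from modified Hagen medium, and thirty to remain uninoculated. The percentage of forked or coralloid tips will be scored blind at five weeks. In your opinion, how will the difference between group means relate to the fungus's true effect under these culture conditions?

The comparison depends on the controls staying free of fungus, since colonised controls would fork more and shrink the difference. Even three colonised plants out of thirty would reduce it by only about a tenth, and that many is unlikely. Pisolithus grows as vegetative mycelium in culture, without airborne spores, so it has no realistic route between separate closed vessels handled aseptically.

The vessels and medium aren't entirely inert, though. Pine roots can fork without a fungus, and trapped ethylene, sugar supply or residual rooting hormones could influence this. Both groups share those conditions, so such forking belongs to the baseline you subtract. It would leave little room for a response only if most control tips were already forked, which your scores would reveal. Any extra auxin or ethylene generated by the fungus is part of its effect.

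The inoculum also brings a little Hagen medium that the controls don't receive. To matter, its nutrients would have to alter branching appreciably over five weeks, yet a small piece, partly spent after fourteen days, adds little to a vessel of fresh medium. A sterile Hagen plug in the controls would be a tidy addition, but I wouldn't expect it to change the result.

I expect the difference between group means to be a fair estimate of the fungus's true effect under these conditions, with no appreciable bias in either direction. Report it as the percentage-point increase in forked or coralloid tips at five weeks.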